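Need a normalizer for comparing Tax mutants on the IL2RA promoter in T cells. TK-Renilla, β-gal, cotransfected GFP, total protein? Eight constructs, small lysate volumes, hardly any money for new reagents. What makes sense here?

I'd use TK-Renilla, assuming your IL2RA reporter is firefly and you already have dual luciferase reagents. It corrects for transfection efficiency and reads from the same 10 to 20 µl of lysate. The catch is that Tax can affect control promoters, and your mutants may do so unequally. TK is generally a safer choice than CMV or SV40, but it needs checking.

Start with a 10:1 ratio of firefly to Renilla plasmid, keep total DNA constant with empty vector, and make one reporter master mix for all eight constructs. Harvest at 24 to 48 hours in about 50 µl of passive lysis buffer. First compare empty vector, wild type and an inactive mutant in triplicate, and look at the raw Renilla counts. Scatter is expected, but a reproducible shift with active Tax will bias your ratios.

If that happens, or you have no Renilla substrate, use GFP, provided you have access to a cytometer. Run a tenth of each culture before lysis and use the percentage positive, which is less sensitive to promoter effects than brightness. β-gal with ONPG is cheap, but it takes more lysate, is often weak in T cells and has the same promoter problem. Total protein only corrects for cell recovery, so it is a last resort that needs more replicates.

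Run three independent transfections and express each mutant as a percentage of wild type from the same day. To save money, try 25 to 50 µl of each luciferase reagent instead of 100 µl, checking that counts stay well above background.

None of these normalizers corrects for Tax stability. NF-κB activity can stabilize Tax in T cells, so NF-κB-defective mutants may look transcriptionally dead partly because they are scarce. This may not hold in your line, so check by pooling the leftover replicate lysates for a Tax western. If a mutant is low, titrate the wild-type plasmid down and compare activity at matched Tax protein. Don't just divide by band intensity, since the response may be nonlinear.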